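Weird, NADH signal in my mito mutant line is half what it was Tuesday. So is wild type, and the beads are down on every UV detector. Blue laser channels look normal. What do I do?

This looks like the UV laser, most likely low power or drifted alignment. The beads dropped too, which clears your cells, and normal blue channels argue against a major fluidics fault.

Check that the UV laser is at its usual power setting and has warmed up for 30 minutes, and that you loaded Tuesday's detector gains. Then rerun the same bead lot at low flow and compare with Tuesday's QC. Dim but tight peaks suggest low power, while broader peaks suggest misalignment or a dirty flow cell. A wrong laser delay can also cut every UV channel while sparing blue, which is usually the timing reference.

You can fix some of this yourself. Check the sheath tank seal, purge filter bubbles, clean the flow cell, and run full QC, which resets delays on most instruments. If the beads stay low, send both reports to the core manager or service engineer, and leave alignment to them.

Don't raise the gain to match Tuesday, since that won't restore lost sensitivity. Today's mutant versus wild type comparison may still be usable if both are clearly above background and the signal is stable over time, but don't pool raw intensities across days. If the samples can't wait, run both lines on another UV cytometer. Otherwise, replate and rebook, because fixation won't preserve the NADH readout.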